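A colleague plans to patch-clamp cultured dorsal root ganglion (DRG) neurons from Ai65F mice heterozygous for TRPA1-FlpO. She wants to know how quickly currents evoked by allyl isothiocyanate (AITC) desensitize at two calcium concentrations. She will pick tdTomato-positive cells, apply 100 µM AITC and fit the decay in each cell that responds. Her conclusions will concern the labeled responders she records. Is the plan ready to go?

How often a red cell responds and how often a responding cell is red are separate quantities, and in DRG from this cross they are far apart. Expect eight or nine in ten labeled neurons to respond to AITC, but only about one in seven cultured responders to carry the label.

That gap matters whenever someone counts red cells to estimate the size of the TRPA1 population or uses dark cells as a negative group. Such work requires testing both labeled and unlabeled neurons by agonist response or transcript detection, because most responders are among the dark ones.

Her plan, however, uses fluorescence only to choose where the pipette goes. She draws no conclusion about unlabeled neurons, and every recording includes its own AITC challenge. A responder that the reporter misses just means one fewer candidate on the coverslip, so a second reporter or a new breeding scheme is unnecessary.

She should allow for one or two nonresponders per ten cells, describe her sample as tdTomato-positive responders, and start recording as planned.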